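Read hastily, peptide release from mouse nerves in 30 mM lidocaine says that the channels TRPA1 and TRPV1 are unnecessary, since nerves lacking them respond too. At 10 mM, however, both are needed. The larger dose recruits a separate release mechanism. A test condition can thus supply its own way around the thing being tested.

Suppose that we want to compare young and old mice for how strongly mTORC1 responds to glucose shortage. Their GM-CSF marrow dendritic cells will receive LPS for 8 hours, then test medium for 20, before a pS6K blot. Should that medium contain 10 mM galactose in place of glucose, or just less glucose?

Both options restrict one pathway, but if either engages an alternative, the output will understate that pathway's importance. Galactose resembles the larger lidocaine dose, and respiration the separate mechanism. Activated dendritic cells respire more in galactose, so the energy sensor AMPK leaves mTORC1 running. Both ages could appear indifferent to glucose, and any difference might reflect their mitochondria instead.

The two media are not interchangeable, even though both abolish HIF1α. Choose reduced glucose with no substitute. Wash the cells into 10, 5, 2, 1 and 0 mM with dialysed serum, and set each group's baseline with 20 nM rapamycin. Confirm viability and a rise in the AMPK marker pACC, then compare how far pS6K falls at each age.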